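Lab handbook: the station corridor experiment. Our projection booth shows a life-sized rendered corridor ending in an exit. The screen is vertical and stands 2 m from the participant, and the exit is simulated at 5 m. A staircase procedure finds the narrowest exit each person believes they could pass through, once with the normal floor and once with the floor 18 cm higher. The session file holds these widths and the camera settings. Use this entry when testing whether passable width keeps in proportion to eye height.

1. Reserve time to measure everyone's perceived eye level on both floors. This matters most, because camera height minus floor rise assumes that eye level is seen at the vanishing point. Experienced height can be a quarter or so larger or smaller, and eye level may follow the floor by up to about half its rise.
2. After the staircases, redisplay the corridors with a 90 cm exit. Keep posture and viewing position unchanged so that the measurement applies to the judgments just made.
3. Have the participant slide a thin horizontal line to their eye level in the scene. Average eight settings per floor to reduce noise. Start four at the top and four at the bottom, and randomize the scenes, to balance starting-point and order effects.
4. Collect settings on a blank screen too, since some biases have nothing to do with the corridor.
5. Measure h on the screen from the exit's base to the mean setting. Use the base in that condition, because it moves with the floor. Convert to scene units with H = h × exit distance / screen distance, which is 2.5h in our booth.
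6. Log the setting's distance above or below the vanishing point. Otherwise, a falling H can conceal a rising eye level.
7. Divide each critical width A by the same person's H for that floor, and also by geometric eye height. Use lengths throughout so that the ratios are comparable.
8. Compare each ratio across floors within participants, with confidence intervals, since scaling predicts no change. Also divide the percentage change in A by the percentage change in each height, where one means complete scaling.
9. Put both ratios in the report. Scaling to subjective height is not firmly established, and floor texture or other size cues may leave a difference in either. Keep sessions in the booth, as a desktop monitor may produce no eye-height effect.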